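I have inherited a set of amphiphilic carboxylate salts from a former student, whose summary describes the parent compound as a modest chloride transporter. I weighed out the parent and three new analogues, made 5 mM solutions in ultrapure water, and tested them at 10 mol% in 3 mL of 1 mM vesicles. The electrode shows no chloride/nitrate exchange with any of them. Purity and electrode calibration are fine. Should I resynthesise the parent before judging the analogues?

Save the synthesis until you have changed the stock solvent. A pure, fully dissolved amphiphile that associates with itself may fail from water while giving modest efflux from DMSO, so your traces cannot yet rule out any of the four.

Look up how the student made the stocks. Then prepare the parent at 5 mM in each of neat DMSO, water and 95:5 water/ethanol. Using a single vesicle batch, deliver 60 µL of each straight into 3 mL of stirred suspension, and subtract the corresponding solvent blank. Any reproducible difference means that activity depends on delivery. You need this check because the effect is not universal: reports conflict, and water/ethanol can serve as well as DMSO in pH-gradient measurements, without anyone knowing why.

Next, retest all three analogues from DMSO, and use it routinely unless your comparison argues otherwise. If responses are weak, go to 120 and 180 µL for 20 and 30 mol%, provided those volumes of DMSO alone leave the vesicles intact. Write the stock solvent and concentration beside every value you report.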